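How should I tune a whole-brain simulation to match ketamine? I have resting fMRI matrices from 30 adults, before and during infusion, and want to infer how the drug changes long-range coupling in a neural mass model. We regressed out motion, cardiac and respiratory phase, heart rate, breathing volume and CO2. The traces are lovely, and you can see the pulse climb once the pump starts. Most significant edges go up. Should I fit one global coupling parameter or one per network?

That climbing pulse tells you that your two conditions probably contain different noise. However lovely the traces, regressing them out can leave spatially structured artefacts, which your simulation would absorb as stronger coupling. With ketamine, mostly rising edges can become mostly falling edges once you remove noise using independent component analysis (ICA). Settle that before choosing parameters.

Go back to the voxel data, run spatial ICA per run, and classify components with FIX, checking its decisions on and off drug. Put the noise time courses into one regression with your physiological terms and 24 motion terms. Also make matrices using motion plus ICA, motion plus physiology, and motion plus tissue signals. Compare their FDR-corrected Fisher z changes.

Next, phase-randomise every ICA and physiological regressor until |r| with the original is under 0.1, and add those to the tissue version. If edges still rise, the extra regressors alone don't explain a flip. If they fall as with ICA, suspect nonspecific signal loss.

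Fit your simulation to all four versions. Lead with the combined one, but disclose any sign change, since ICA can remove real activity too.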